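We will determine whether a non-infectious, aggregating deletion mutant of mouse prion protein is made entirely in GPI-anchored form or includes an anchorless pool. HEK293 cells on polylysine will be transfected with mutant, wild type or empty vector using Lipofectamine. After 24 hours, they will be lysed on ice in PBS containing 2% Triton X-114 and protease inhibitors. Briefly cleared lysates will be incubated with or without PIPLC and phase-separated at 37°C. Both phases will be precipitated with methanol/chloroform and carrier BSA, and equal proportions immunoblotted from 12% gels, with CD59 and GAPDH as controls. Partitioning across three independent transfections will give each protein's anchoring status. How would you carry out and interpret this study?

Triton X-114 partitioning identifies a GPI anchor when PIPLC removes its lipid and moves the protein from the detergent phase to the aqueous phase. This requires the enzyme to reach the anchor and the protein to partition as an individual molecule. Wild-type prion protein should meet both conditions, but an aggregating mutant may meet neither.

Misfolding and aggregation can shield the anchor, so a fully anchored mutant could appear resistant to PIPLC. Aggregates may also sediment with the detergent phase regardless of anchoring, while anchorless molecules could be carried there by anchored partners. Conversely, aggregates remaining in the aqueous phase could mimic an anchorless pool. CD59 and GAPDH would behave correctly throughout, since neither shares this physical state. Even brief clearing could discard the material of interest, particularly as anchored proteins can resist cold detergent extraction.

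Other concerns are smaller. Carrier BSA runs well above prion protein and should improve recovery from both phases. Glycosylation broadens the bands but does not prevent summing their signal, and empty vector reveals endogenous background. Anchorless protein can be secreted, however, so lysates alone cannot establish that none is made.

The native assay carries a high risk of misclassifying the mutant, and two changes are warranted. First, denature the uncleared lysate by heating in SDS, then dilute into excess Triton X-114 until wild type treated identically shows normal cleavage and partitioning. Second, analyse the conditioned medium alongside it. Mutant that shifts to the aqueous phase only after PIPLC is very likely anchored. Full-length mutant that is already aqueous, beyond the wild-type background, suggests an anchorless pool, although material in the medium could also have been shed. Anything remaining detergent-bound is unresolved, and a complete shift with no excess in the medium supports full anchoring within the blot's detection limit.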